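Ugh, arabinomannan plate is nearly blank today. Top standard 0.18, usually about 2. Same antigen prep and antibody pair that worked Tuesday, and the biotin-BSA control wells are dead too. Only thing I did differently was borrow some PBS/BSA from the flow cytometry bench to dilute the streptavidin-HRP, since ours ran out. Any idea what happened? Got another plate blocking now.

The borrowed buffer very likely contains sodium azide, which is common in flow buffers and inhibits HRP. Your dead biotin-BSA wells fit, since they depend only on the conjugate and substrate.

For the plate that's blocking:

1. Make fresh 1% BSA in azide-free PBS (0.1 g in 10 mL), checking the PBS stock label too. If you're out of BSA, PBS with 0.05% Tween 20 will do for today.
2. Discard the diluted streptavidin-HRP and remake it from stock at your usual dilution.
3. Before using it, dilute a little conjugate in each buffer and run both on spare biotin-BSA wells, then wash and develop. Signal with only the fresh buffer confirms the culprit.

If both stay blank, add a microlitre of conjugate stock to 100 µL of TMB, which should turn blue within seconds. If it doesn't, try fresh TMB, then a new vial of conjugate. The plate can wait in block at 4 °C overnight while you sort that out.

If the borrowed buffer also went into this plate's block, just wash well and carry on, as the azide will be gone before the HRP step.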